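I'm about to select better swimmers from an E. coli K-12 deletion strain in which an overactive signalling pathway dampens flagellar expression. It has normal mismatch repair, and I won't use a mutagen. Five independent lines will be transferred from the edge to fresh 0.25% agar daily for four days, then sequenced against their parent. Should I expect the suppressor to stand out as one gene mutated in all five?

A blizzard of random passengers is what most people fear, but with intact repair and no mutagen your variant lists should be short. The difficulty is that you are breeding for a trait that has room to improve even in a healthy strain. That kind of regime fixes whatever helps, whether or not it touches the original fault. How often a particular gene appears depends partly on how many other genes offer the same benefit.

Your overactive pathway can probably be quietened at several points, so five lines might have five different suppressor genes. Meanwhile, every transfer favours faster migration, and those changes might fall in the same place each time. You could get exactly the unanimous result you hope for and credit the wrong gene. The switch gene fliM is a probable example in Listeria, though I can't predict which gene, if any, would behave that way for you.

So expect that a universal hit may be adaptation to soft agar, and arrange to find out. Passage at least two independent wild-type lines on the same schedule, purify an edge clone from each, and sequence them with their starting strain. Wild type straight from the freezer can't show what the plates select. Compare backgrounds by gene rather than by exact substitution, and put shared genes to one side. Among the changes unique to your mutant lines, look for convergence on a pathway, especially damage to activators of the overactive one.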